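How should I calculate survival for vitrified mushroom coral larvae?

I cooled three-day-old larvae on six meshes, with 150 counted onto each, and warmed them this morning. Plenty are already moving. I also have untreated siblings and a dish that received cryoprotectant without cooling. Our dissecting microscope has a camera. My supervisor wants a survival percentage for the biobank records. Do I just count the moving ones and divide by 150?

Best answer: Measure their size before you call that ratio survival. Vitrified coral larvae can apparently break into pieces that look and swim like ordinary, smaller larvae. Even if your 150 is exact, one animal may be counted several times, overstating recovery in whole-larva terms perhaps two- or threefold. You could easily miss this by eye, since a body with a third of the volume is still about 70% as long.

1. Film every dish 24 hours after warming. Some of today's movers may die overnight.

2. Count bodies that have the controls' shape and swim forward directionally, and call this S. Leave out spinners, irregular pieces and anything stationary, even if its cilia beat.

3. Photograph about 100 swimmers and 100 of each control with a stage micrometer, choosing without regard to size. Put each in up to 1 µl of seawater in a shallow well. A 2 mm hole punched through two layers of electrical tape on a slide works. Flatten the meniscus so it does not magnify the larva.

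4. Fit an ellipse to each outline and calculate V = (4/3)πb²c, where b is half the long axis and c is half the short axis.

5. Compare volume histograms and medians. This is the deciding step. Swimmers much smaller than untreated siblings suggest fragmentation, while the cryoprotectant-only dish shows any shrinkage from the solution alone. Finding over 150 bodies strengthens the case, but finding fewer does not clear you, because deaths can hide splitting.

6. Report 100 × S/150 with the treated-to-control median volume ratio. If sizes have dropped, label it swimmer yield, an upper bound on whole-larva survival.

The evidence for this effect is limited, so let your own measurements decide whether it applies. Keep the small swimmers, too. They may be useful, although settlement after thawing needs a separate test.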